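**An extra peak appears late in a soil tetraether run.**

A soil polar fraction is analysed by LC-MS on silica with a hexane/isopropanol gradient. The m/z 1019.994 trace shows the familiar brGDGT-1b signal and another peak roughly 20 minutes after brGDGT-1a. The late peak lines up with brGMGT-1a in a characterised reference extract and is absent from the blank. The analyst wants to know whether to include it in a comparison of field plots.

Report it as brGMGT-1a. Retention becomes misleading when this assay is transferred to reversed-phase C18, where the compound tends to follow brGDGT-1a by less than a minute although its isoprenoid relatives suggest early elution. Silica with hexane/isopropanol is normal phase, so a delay of about 20 minutes is expected, and the reference supports your assignment. Keep the usual window, integrate the late peak separately from brGDGT-1b, and normalise to the internal standard and soil mass before comparing plots. The method needs no adjustment.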